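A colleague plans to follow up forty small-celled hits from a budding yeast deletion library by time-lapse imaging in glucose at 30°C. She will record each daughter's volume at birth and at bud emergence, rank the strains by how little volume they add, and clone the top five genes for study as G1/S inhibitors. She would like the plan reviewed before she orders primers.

This ranking could send her after genes that merely support growth. Across media giving doubling times of 86–124 minutes, wild-type daughters born equally large average nearly the same time to budding, so slower ones add less volume. Many small deletion strains behave likewise.

She should group daughters by birth volume, subtract wild-type from mutant median G1 minutes in each group, and average the differences, then repeat for volume gain. Low gain alone is what slow growth predicts. Order primers for the strains that both bud sooner and gain less.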